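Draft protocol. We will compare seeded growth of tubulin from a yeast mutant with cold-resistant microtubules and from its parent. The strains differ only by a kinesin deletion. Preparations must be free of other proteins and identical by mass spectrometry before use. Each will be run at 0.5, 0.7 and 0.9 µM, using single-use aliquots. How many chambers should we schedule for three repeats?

Comments. Single-use aliquots dispose of any worry about repeated thawing. The count does assume that both samples share a working range, despite one coming from cells with unusually stable polymer. Subunits that favour assembly can nucleate in solution at ordinary loadings, so a tubulin mutant would need chambers for lower dilutions, and possibly for 1:1 blends.

That requires altered subunits. Here the mutation affects a motor, and both preparations contain the same wild-type tubulin, so eighteen chambers cover the design.

1. Run both preparations at the three planned concentrations in one session.
2. Repeat with fresh aliquots on two more days.
3. Compare rates at matched concentrations, along with the fitted slopes.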